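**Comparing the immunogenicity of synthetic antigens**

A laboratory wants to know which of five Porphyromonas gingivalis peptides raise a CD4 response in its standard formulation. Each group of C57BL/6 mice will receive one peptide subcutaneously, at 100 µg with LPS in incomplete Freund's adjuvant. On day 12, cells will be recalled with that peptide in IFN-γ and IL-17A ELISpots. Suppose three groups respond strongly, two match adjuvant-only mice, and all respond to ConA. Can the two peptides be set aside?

They can. The meaning of a negative recall depends on what the animal received and on what is being asked.

Negatives are unsafe when mice are primed subcutaneously with whole P. gingivalis and peptide recall is used to judge natural presentation. That arrangement can miss a real epitope, on the evidence of a single instance that had no priming control. The proposed explanations are that the bacteria prime too weakly or that their many epitopes share out the response.

Here, each mouse receives one peptide in adjuvant. There is no mixture of bacterial proteins to divide the response, and nothing depends on how well a bacterial injection primes. Moreover, the ability of this formulation to raise a response is the very property under study, so failure to raise one answers the question. The ConA wells show that the cells are functional, and the three responding groups show that the formulation and assay work.

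Subtract the no-antigen counts and compare each group with the adjuvant-only mice as usual. Record the two peptides as not detectably immunogenic in this formulation, and continue with the other three.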